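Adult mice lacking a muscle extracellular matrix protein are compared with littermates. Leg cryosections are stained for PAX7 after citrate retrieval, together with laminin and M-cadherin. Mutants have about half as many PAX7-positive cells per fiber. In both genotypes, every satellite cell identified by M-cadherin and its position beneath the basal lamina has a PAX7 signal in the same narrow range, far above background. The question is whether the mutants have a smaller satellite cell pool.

Dismissing this decrease as a staining artifact would throw away a sound result. The reason follows from how the counts arise.

Let N be the true number of satellite cells per fiber and d the fraction bright enough to score. The measured value is N × d, so:

Measured ratio = (mutant N / control N) × (mutant d / control d).

The last factor causes trouble when a mutation reduces PAX7 in each cell, as deleting one of its upstream regulators can. Mutant cells then slip under the threshold while littermates stain well, and the protocol has to be optimized on mutant tissue.

In these muscles, however, satellite cells identified without relying on PAX7 all stain strongly for it, at the same level in both groups. Thus d is essentially one in each, and the measured ratio estimates the true ratio.

Continue with citrate retrieval and a common threshold. Calculate cells per 100 fibers for each mouse, and compare genotypes with animals as the replicates. The counts support a pool roughly half the normal size.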